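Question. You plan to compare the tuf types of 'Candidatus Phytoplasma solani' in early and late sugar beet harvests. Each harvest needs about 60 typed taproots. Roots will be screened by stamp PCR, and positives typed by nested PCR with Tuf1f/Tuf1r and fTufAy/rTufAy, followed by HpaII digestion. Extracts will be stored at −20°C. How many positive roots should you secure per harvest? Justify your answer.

Model answer. The required number refers to completed classifications, whereas recruitment counts detections. Whenever a further test stands between the two, its success rate sets the effective sample size. Recruiting extra specimens restores the number, but cannot ensure that the successes resemble the failures, or separate classes that the test confuses.

Here the further test is the standard tuf PCR, which can fail in nearly half of stamp-positive beets. The cause has not been established. Sixty positives might therefore yield only about 35 types, and securing 110 would still leave a large group unexamined. In addition, HpaII alone would place tuf-d among the tuf-b roots, so a seasonal shift between those types would be invisible.

I would secure about 65 to 70 positives per harvest and amend the method. Every extract giving a weak or missing 940 bp band should be amplified afresh with fusAF1/tufBR1, followed by a semi-nested round with fusAF2/tufBR1. Together the systems can type over nine in ten, although this estimate comes from limited regional evidence and should be checked on the first batch. Each product then needs two separate digests, HpaII at 37°C and TaiI at 65°C, with references made using the same primers. Only roots read with both enzymes should count towards the 60.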